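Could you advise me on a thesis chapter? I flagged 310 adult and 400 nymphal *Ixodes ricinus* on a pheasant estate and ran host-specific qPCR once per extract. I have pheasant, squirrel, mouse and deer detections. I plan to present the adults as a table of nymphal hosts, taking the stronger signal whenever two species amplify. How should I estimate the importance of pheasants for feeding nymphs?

Change the table's heading first, because your adults cannot tell you which stage took a meal. Larval blood can remain detectable after two molts, about as frequently as nymphal blood and sometimes by itself. Even a mouse-only adult is unresolved, and signal strength cannot settle it.

Next, assay each extract in triplicate, since one aliquot can miss scarce DNA. Keep both species in double positives if your controls are clean and the assays do not cross-react.

Then divide pheasant detections by all host detections, counting each species once per tick. Call this A for adults and L for questing nymphs, which reflect larval feeding. With comparable cohorts and detectability, the pheasant share of nymphal meals is roughly (A − fL)/(1 − f), where f is the unknown larval fraction of adult detections. Try a wide range of f, reject values giving negative shares, and claim only what survives. For direct evidence, collect feeding nymphs from pheasants and the other hosts.

Carryover evidence is sparse and not every laboratory agrees, so try your qPCR on adults whose two meals came from different known species.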